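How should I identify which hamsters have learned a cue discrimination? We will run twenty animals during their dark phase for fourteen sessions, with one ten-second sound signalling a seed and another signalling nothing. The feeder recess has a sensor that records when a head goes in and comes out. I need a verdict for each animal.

You want one verdict on something that can take several shapes, and any readout sensitive to just one will produce false negatives. Brain sections can fail a sensitive metal stain while containing metal, probably because only certain chemical forms develop.

Among rats trained alike, some learners stay longer, some visit more often and some arrive earlier, and their styles can change. Dwell time alone misses some of them. For hamsters that is only a suspicion, so check whether different animals separate the cues on different measures.

Extract entries, percentage time and ten seconds minus latency per trial, scoring no response as zero. Z-score these within each hamster over all its trials, then compute its own first principal component, with higher meaning more approach. Present that alongside the three raw curves, and label an animal a nonlearner only when they all agree.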